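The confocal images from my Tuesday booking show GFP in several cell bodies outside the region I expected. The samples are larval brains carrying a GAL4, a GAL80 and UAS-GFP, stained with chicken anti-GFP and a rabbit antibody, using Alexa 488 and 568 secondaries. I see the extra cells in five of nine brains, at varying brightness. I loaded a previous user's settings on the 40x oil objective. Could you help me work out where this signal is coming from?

My best bet is real GAL4 expression that GAL80 hasn't fully suppressed, made obvious by antibody amplification and borrowed settings. GAL80 must bind GAL4 to block it, so strongly driven cells can escape even where its promoter is reportedly active. Bleed-through and autofluorescence come next.

Rescan an affected brain sequentially, collecting about 500 to 540 nm for green with the 561 laser off, and set the gain so your expected cells just avoid saturation. If the extra cells vanish only on switching that laser off, it was bleed-through. Broadly emitting granules suggest autofluorescence, while filled cells with neurites suggest GFP. An exact match to the rabbit pattern suggests antibody cross-reactivity, so try omitting that primary.

Next time, stain driver-without-GAL80, reporter-only and no-primary controls alongside. These reveal the driver's full pattern, reporter leak and background, respectively. If suppression is incomplete, check that GAL80 isn't segregating, then try two copies and image again.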